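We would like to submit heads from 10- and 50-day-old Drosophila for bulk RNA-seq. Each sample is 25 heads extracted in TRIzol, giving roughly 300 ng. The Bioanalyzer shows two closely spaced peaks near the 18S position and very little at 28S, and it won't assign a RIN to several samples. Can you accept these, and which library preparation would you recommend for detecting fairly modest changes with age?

Yes, these sound suitable for sequencing, as that trace is normal for Drosophila. Insect 28S rRNA contains a hidden break and separates on heating into two fragments that run close to 18S. The RIN algorithm expects an intact 28S peak, so a missing score does not mean degradation. Look instead for sharp peaks and a flat baseline, without a smear towards smaller sizes. If a sample is doubtful, rerun an aliquot without heat denaturation, which should largely restore the 28S peak.

I would use a stranded poly(A) mRNA preparation, such as NEBNext Ultra II Directional with poly(A) selection or Illumina Stranded mRNA. Use the same input throughout, around 100 to 150 ng, which leaves enough for a repeat. Aim for about 30 million read pairs per sample, at 2 × 75 or 2 × 100 bases, with unique dual indexes.

Ribosomal depletion is better if you want non-polyadenylated transcripts or circular RNAs, or if some samples really are degraded. It needs probes designed for Drosophila and must be used for every sample. A 3′ counting method is cheaper for large numbers of samples, but gives up most isoform information.

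For modest changes, replication matters more than extra depth. I would submit six pools per age, with four as a minimum, each from separate vials and all of one sex. Collect at the same time of day, because many head transcripts are circadian, and balance the ages across extraction, library and sequencing batches.

Before submitting, treat with DNase, clean up on a low-elution-volume column to remove residual phenol, and measure by Qubit, since NanoDrop can overestimate dilute TRIzol extracts. Try one sample first to check recovery. Send the RNA on dry ice in about 15 to 20 µl of nuclease-free water, include the traces, and mark the form as insect RNA so that it isn't rejected on RIN.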